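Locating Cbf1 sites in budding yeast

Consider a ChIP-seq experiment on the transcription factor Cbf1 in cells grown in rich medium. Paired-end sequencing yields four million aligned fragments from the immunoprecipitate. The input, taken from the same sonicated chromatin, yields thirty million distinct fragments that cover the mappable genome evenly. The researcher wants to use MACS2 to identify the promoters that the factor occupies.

When given a control, MACS2 uses it to estimate local background and tests ChIP coverage against the larger of the local and genome-wide rates. Trouble can arise if that control is sparse or patchy. Its dips may understate the true background, allowing weak fluctuations to pass as peaks. Such data call for comparing runs with and without the control and inspecting the added calls.

Here, thirty million fragments are spread evenly over a genome of about twelve million bases. That is roughly 2,500 fragments per kilobase, so local rates are measured precisely, and scaling them to the ChIP depth preserves that precision. The usual analysis with input is appropriate:

`macs2 callpeak -t chip.bam -c input.bam -f BAMPE -g 1.2e7 -q 0.05 -n cbf1`

Paired-end mode takes each fragment's length from its alignment, so no extension size is needed. Remove known artifact regions, and make the routine checks that the Cbf1 motif is concentrated near summits and that established targets among the sulfur metabolism genes appear. Then assign the peaks to promoters and report the settings and peak count.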